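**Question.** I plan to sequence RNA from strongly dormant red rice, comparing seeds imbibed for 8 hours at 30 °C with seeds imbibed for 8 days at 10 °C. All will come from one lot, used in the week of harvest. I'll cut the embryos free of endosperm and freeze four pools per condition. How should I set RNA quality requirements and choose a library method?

**Best answer.** Most people would worry about starch fouling the extraction, but removing the endosperm takes away nearly all of it.

The subtler issue is whether your material has been held somewhere that changes it before testing. Rat insulin-producing cells, for instance, can inexplicably lose their growth response to glucocorticoids during a week without serum while remaining alive. In red rice, the relevant history is months of warm, dry storage, which lowers the RNA Integrity Number by about two units despite full germination.

Your seeds go straight from harvest into the experiment, so neither group has that history. Dormant red rice should give about 8–9 under both of your incubations.

Use the ordinary cutoff of 7 and your facility's standard mRNA library method for all eight pools. If a preparation falls short, troubleshoot and re-extract as you normally would.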